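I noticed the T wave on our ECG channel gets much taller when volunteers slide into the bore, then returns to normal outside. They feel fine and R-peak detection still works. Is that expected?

Yes, that's expected. It is the magnetohydrodynamic effect: blood is a conductor, and as it flows through the static field it generates a voltage that adds to the ECG. Flow in the aorta is fastest during ejection, which overlaps the ST segment and T wave, so that part of the trace grows. It appears without any scanning, increases with field strength and vanishes outside the magnet, just as you describe. It doesn't reflect a change in the heart's repolarisation.

Since R-peak detection works, you don't need to change anything. A few things are useful to know:

- The T wave can outgrow the R wave in some people, so plot the R-R intervals for each recording. Alternating short and long intervals, or a doubled heart rate, suggest that both are being marked.
- If that happens, use QRS template matching or filter a copy of the channel at about 10 to 30 Hz to favour the sharper R wave, with a minimum interval of around 400 ms. Moving the electrode within the manufacturer's guidance can help too, and the scanner's pulse oximeter makes a good backup.
- The trace inside the bore isn't diagnostic for ST or T changes, so assess any symptoms or rhythm concerns outside the magnet.

Saving 30 seconds of ECG before each volunteer goes in gives you a handy clean reference.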